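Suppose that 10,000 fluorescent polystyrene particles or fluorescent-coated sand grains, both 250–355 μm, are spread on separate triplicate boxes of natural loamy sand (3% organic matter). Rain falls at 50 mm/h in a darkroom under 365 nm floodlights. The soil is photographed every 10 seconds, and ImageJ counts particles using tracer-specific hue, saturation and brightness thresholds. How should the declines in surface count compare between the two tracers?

Picture a polystyrene particle as the rain begins. It is about 0.3 mm across, and drops several times wider are landing around it. At roughly 1.05 g/cm³, it has only 40% of the mass of an equal-sized sand grain, and both get splashed about while the soil takes up water. As the surface seals and a film forms, their experiences diverge. The plastic's submerged weight is roughly a thirtieth of the sand's, and it settles at a few millimetres per second against a few centimetres. Once lifted, it travels with even shallow flow, while the sand drops back almost immediately.

Either particle can also vanish without leaving. Splashed soil can cover it, or it can lodge between aggregates, and a thin coat of dark material will hide its fluorescence. This could account for a substantial share of both declines. To reverse their order, however, burial of sand would have to outweigh the plastic's much greater mobility, which seems unlikely once water is moving over the surface. It mainly means that disappearance from the image cannot be equated with export.

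Meanwhile, each particle sits wet under ultraviolet light, so it could fade or lose coating and slip below its threshold. Grains this large with ordinary fluorescent pigments should be bright, and would need to lose much of that brightness during a single storm. Floodlights are unlikely to do that, and dim soil fluorescence should be separable by your thresholds. A wet, illuminated patch sheltered from the drops would show any drift.

I would expect both counts to fall, quickly at first and then more slowly as sheltered particles remain, with polystyrene falling faster and further than sand. The gap should be clearest after ponding and runoff begin. Compare fractions of each box's initial count, and collect runoff and splash if you want to separate transport from burial.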